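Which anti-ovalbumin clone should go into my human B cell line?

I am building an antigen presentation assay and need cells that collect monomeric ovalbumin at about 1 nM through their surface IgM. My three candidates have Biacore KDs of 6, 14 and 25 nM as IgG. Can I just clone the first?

Clone all three, because soluble affinities this close can misrank membrane receptors. The evidence is narrow and comes from insulin, so check in your own line. Include a nonbinder, and gate on equal surface IgM using a Fab stain. Titrate ovalbumin from below 1 nM to saturation, with quick, identically timed washes, and divide each background-subtracted signal by its saturating value. Then chase labeled ovalbumin with excess unlabeled protein and fit the decay, taking half-life as 0.693/koff. Keep the receptor with the best occupancy at 1 nM, backed by half-life, whatever Biacore says.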